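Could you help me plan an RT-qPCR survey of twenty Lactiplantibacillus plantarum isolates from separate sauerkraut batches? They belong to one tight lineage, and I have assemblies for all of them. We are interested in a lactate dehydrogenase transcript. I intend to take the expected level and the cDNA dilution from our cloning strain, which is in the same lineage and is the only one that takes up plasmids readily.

Bacteria with the same core genome can still methylate their DNA differently, because restriction-modification systems are often gained and lost with mobile elements. These systems also destroy incoming plasmids, so your one cooperative strain may be missing something the others have.

Group B Streptococcus shows why that matters. Around 90% of its CC17 isolates have SagCOH1II, whose methylation increases nanR transcription. The easily transformed strain BM110 does not, and its nanR level resembles that of a mutant deleted for the system.

1. Establish whether your cloning strain is typical, which matters more than anything else here. List the intact restriction-modification genes in it and in the twenty isolates. If all share the same active systems, this bias does not arise.

2. For any system that differs, resolve doubtful assemblies by PCR. Then test genomic DNA with an enzyme that the methylation blocks. An active carrier resists digestion, whereas a noncarrier is cut.

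3. Search immediately upstream of your gene for the recognition motif. Methylation-aware sequencing can show whether that site is modified.

4. Predict how many isolates differ from the reference. Before screening, prevalence p implies 20 × p carriers. Afterward, use the actual count.

5. Run serial cDNA dilutions from one carrier and one noncarrier before choosing a working dilution. With perfect efficiency, F times as much transcript lowers Cq by log2(F).

6. Include both controls in every run, and compare normalized expression between the groups with isolates as replicates. Noncarriers should group with a noncarrying reference. If they do not, look for another cause.

The nanR example cannot tell you what your gene will do. Most methylated sites have no detectable effect on transcription, and real effects can go either way. If your groups do differ, describe the lineage using a calibrator from the majority group.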